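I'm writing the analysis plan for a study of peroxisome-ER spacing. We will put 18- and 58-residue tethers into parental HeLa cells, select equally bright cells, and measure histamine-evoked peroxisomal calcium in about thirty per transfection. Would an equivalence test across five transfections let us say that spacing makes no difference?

Consider first what those cells have before you treat them: the very connection you are supplying. Any input looks weak when the baseline already contains it. Legume controls fed a little nitrate, for instance, can be partly repressed already, so nitrate's effect on nodule genes is understated.

Your background dose is native tethering by ACBD5, which probably compresses differences. You might demonstrate equivalence between constructs that differ in rescuing uptake once it is gone.

Cross both tethers and a non-bridging control with control and ACBD5 siRNA, given 72 hours ahead. Make the tether-by-depletion interaction your primary test, with transfections as replicates. Drop the brightness criterion too, since linkers can change targeting and peroxisome position even at equal expression. Match instead on peroxisomal tether signal and distance from the nucleus.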